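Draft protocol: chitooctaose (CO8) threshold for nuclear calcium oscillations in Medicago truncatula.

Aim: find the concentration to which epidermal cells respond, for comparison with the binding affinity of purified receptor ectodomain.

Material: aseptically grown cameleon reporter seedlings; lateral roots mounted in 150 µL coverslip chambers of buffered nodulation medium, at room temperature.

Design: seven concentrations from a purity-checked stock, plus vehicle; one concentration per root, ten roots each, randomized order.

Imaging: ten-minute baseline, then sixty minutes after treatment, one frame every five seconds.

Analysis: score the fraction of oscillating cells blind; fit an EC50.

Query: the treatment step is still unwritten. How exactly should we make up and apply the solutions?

Starting at the stock, CO8 dissolves poorly in water, so undissolved material could make every dilution weaker than its label. A fully dissolved DMSO stock should handle that. Your purity check covers shorter oligomers arriving in the bottle, and aseptic growth makes microbial breakdown unlikely. Some CO8 may stick to surfaces at the lowest doses, particularly if a small volume is added only once.

Next it sits for an hour in 150 µL beside a living root. Roots secrete their own chitinases, sterile or not, and these can accumulate during mounting and baseline. CO8 is a good substrate, and at low concentrations there is very little of it to consume. Cleavage yields shorter oligomers, including CO4 and CO5, which themselves trigger nuclear calcium oscillations in Medicago. You could therefore lose the intended ligand while the cells keep responding to its products. Blinding and randomization would not reveal this, and the EC50 could shift either way relative to an affinity measured with intact CO8. I cannot tell how fast this happens in your chamber, but I think it is a substantial risk, and one that replacing the bath should reduce.

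I would therefore apply CO8 by continuous, single-pass perfusion. Dissolve it in DMSO, make the dilution series in DMSO, and dilute each into fresh medium just before use, with the same final solvent, say 0.1%, in every treatment and the vehicle. Perfuse vehicle throughout the baseline to wash out secreted enzymes and settle any flow response. Then switch reservoirs, exchange several chamber volumes quickly, and maintain roughly one volume per minute for the hour, allowing about 12 mL per root.

In one pilot, check the outflow by LC-MS for intact CO8 and fragments at the lowest measurable dose, increasing flow if recovery is poor. Report the result as an apparent EC50, because cleavage within the cell wall may persist despite perfusion.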